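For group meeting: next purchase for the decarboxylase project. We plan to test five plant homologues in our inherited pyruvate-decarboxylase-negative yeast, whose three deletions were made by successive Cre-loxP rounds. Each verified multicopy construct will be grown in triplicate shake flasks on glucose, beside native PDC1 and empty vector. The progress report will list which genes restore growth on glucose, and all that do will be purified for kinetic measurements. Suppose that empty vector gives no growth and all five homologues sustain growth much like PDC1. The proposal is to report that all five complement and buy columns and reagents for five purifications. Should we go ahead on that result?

What does growth on glucose show? A yeast lacking PDC1, PDC5 and PDC6 struggles to reoxidize NADH and make cytosolic acetyl-CoA. An active decarboxylase fixes both problems. Could anything else give this result?

Could carried-over ethanol or rich medium do it? Those would help the empty vector too. What about suppressors, such as changes in MTH1? They can allow glucose growth. But I would expect late, uneven growth, rather than PDC1-like growth in fifteen flasks with none in the controls.

Does the Cre-loxP history matter? Each round leaves a loxP scar, and later rounds can recombine scars to rearrange chromosomes. So the inherited strain may have surprises. Would they fake complementation? A surviving, expressed PDC gene would also be present with empty vector. A rearranged background is likewise shared by every flask. I see no good route by which it would favour only the plasmids with plant inserts.

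Could a plasmid repair a deleted locus? The plant constructs carry no yeast PDC coding sequence to restore. Could they all be PDC1 by mistake? They have been verified. Could the plant proteins rescue through another reaction? That seems remote for decarboxylase homologues giving nearly normal growth.

Is five out of five suspicious in itself? I don't think so. Plants have true pyruvate decarboxylases, and yeast supplies the thiamine diphosphate and magnesium they need. Multicopy expression can hide large differences in activity, so similar growth need not mean similar kinetics. But the report claims only complementation, and the purifications will measure those differences.

I am fairly confident that this result would reflect real activity from all five genes. Go ahead, report that all five complement, and buy the supplies for five purifications.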